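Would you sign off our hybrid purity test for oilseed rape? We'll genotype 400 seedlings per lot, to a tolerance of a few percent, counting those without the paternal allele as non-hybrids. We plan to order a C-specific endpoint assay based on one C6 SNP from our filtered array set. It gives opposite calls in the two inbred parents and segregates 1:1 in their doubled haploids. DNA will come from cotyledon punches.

Sample size is what people usually query, but 400 seedlings suits your tolerance. I'd look instead at the assumption that two calls represent two sequences at the same address. When a genome carries closely related copies, a probe deprived of its target can probably pick up the related one, and the software names that an allele. More discriminating probes return nothing and vanish from the filtered set.

In rape, a C segment is sometimes replaced by its A counterpart. If your male parent is like that at this site, it has no paternal C allele for the new assay to find. True hybrids would look maternal, and you could condemn a good lot. If the female lacks it, hybrids would look paternal and selfed seedlings would give no call. Excluding those as failed wells would overstate purity. I can't say how likely either case is, but checking is cheap.

Please hold the order, because opposite calls and a 1:1 ratio don't guarantee that both parents carry the locus. Ask for the complete array data, including probes rejected for missing calls, and view this part of C6 in physical order. You are looking for adjoining probes that are blank in one parent and in the same half of the doubled haploids.

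Then run one PCR on each parent with primers that anneal to both homoeologues, spanning bases that differ between them, and Sanger sequence it. A band alone tells you nothing about C. If either parent shows only A peaks, or that blank block, choose a marker elsewhere and check it likewise. If both show double peaks and the neighbours behave, order the assay.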